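Dear student,

A label is only known to be exclusive among the things it was tested against. A zebrafish reporter for pacemaker cells also marks the heart's outer covering. In one double mutant, those covering cells gather in the atrial wall, so pacemaker tissue seems enlarged where it is missing.

Likewise, standard typing of Staphylococcus aureus reads just seven genes. Bacteria already living in purchased mice can match an administered strain at all seven, making failed colonisation look successful.

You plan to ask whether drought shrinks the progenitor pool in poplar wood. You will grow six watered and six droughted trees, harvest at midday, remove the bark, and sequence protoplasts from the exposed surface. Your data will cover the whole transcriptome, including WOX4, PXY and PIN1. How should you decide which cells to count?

Counting by those familiar genes would again trust a short signature in unsurveyed company, and include whatever shares it. Poplar ray parenchyma does share it. Meanwhile most cambial initials leave with the bark, so, as with the missing pacemaker and the failed inoculum, something else could supply the signal. You might report a change in differentiating rays as a change in progenitors, and in situ staining of rays in young xylem would seem to agree.

Not every laboratory finds this, so check first. Sequence microdissected rays, vessels and fibers from matching internodes, and identify their clusters by both transcriptome-wide correlation and shared upregulated genes. Trace backward from those endpoints, and count as candidate progenitors the remaining clusters where meristem gene sets peak.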